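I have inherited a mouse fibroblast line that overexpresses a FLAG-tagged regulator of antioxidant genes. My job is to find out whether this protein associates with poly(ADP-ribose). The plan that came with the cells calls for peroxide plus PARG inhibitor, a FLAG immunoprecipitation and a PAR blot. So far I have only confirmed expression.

Will these cells still make PAR? Overexpressed CHD6 suppresses it despite PARG inhibition, probably through antioxidant defenses. If my protein does likewise, I could get an empty lane from a real binder. That is untested, so I'll first compare total PAR against tag-only cells after an hour in 5 µM PARG inhibitor, with and without 1 mM peroxide.

If induction holds, the plan stands. If it collapses, I'll offer extracts biotin-PAR immobilized on streptavidin and probe the captured material for FLAG, alongside biotin-only beads, the tag alone and a known binder.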